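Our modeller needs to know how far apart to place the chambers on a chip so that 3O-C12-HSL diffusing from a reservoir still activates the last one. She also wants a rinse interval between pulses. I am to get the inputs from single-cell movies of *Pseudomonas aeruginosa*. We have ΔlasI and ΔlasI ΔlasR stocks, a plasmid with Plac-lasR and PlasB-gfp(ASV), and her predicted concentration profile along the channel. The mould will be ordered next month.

The tempting first move is to take the double mutant, call 1 µM the full response and film for a couple of hours. I could end up ordering the wrong mould that way. Plac-lasR sometimes gives no detectable receptor activity in this species, and dark cells would persuade us that the signal has almost no reach.

My first decision is therefore to use ΔlasI with chromosomal lasR in place. Not every lab sees the cassette fail, so I will put the reporter in both hosts and expose each to solvent or 1 µM signal for roughly six hours. Glowing wild-type cells would tell me nothing about the cassette. If only the single mutant responds and the chip really requires a lasR deletion, I will need lasR under a promoter validated in our host, followed by the same test.

Second, I need the timing. I will move induced cells into signal-free, nutrient-free buffer and fit their decay to F(t) = A·exp(−kt) + background. I should be prepared for ln(2)/k to be around six hours. On the chip, growth at rate µ shortens the settling half-time to ln(2)/(k + µ), assuming constant production. I will film uninduced exponential cells for no less than six hours and let both weak and strong doses determine the endpoint. Weak doses act later, so stopping early would crowd the chambers needlessly.

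Third, I will measure sensitivity, since midpoints can differ more than tenfold between setups and 1 µM may fall short of saturation. My pilot will include solvent and half-log steps from 1 nM to at least 10 µM. Once it flattens, I will add closely spaced doses near the midpoint. Each dose needs a growth rate, an intensity and a fraction ON, because growth dilutes GFP and the fraction tops out early.

Finally, I will film a washout, allowing for half a day or more of fading. That recovery time sets the rinse interval. The last chamber belongs where her predicted concentration still gives the response we need on my measured curve.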